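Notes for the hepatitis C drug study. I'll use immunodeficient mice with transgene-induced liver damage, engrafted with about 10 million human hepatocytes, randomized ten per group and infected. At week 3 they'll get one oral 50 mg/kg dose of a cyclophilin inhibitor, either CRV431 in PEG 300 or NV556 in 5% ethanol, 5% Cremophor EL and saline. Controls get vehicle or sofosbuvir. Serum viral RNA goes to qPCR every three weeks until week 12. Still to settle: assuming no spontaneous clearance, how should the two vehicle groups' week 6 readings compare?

We can start with what sets serum viral RNA in these mice. It mostly reflects how many infected human hepatocytes are producing virus. The animals have no effective adaptive immunity, so an established infection normally holds near a plateau for weeks, and randomization should spread differences in engraftment between groups.

Could a solvent damage the graft and lower the RNA by removing host cells? To get a convincing one-log fall that way, we would need to lose something like 90% of the producing cells, with the loss persisting three weeks after a single oral dose. PEG 300 at ordinary gavage volumes is well tolerated, with transient loose stools the likeliest effect. For the other vehicle, assuming 10 ml/kg, we give roughly 0.4 g/kg ethanol, which a mouse clears within hours. Cremophor is poorly absorbed by mouth, and its familiar toxicity is mainly associated with intravenous use. Neither vehicle is a plausible cause of graft loss on that scale. Toxicity from the inhibitors is a separate question for the treated arms, since the vehicle mice never receive them.

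Could the vehicles instead alter replication or the assay? A brief effect on lipid handling or drug absorption is conceivable, but serum virus turns over within hours, so any passing disturbance should be long gone by week 6. Nor would we expect solvent to remain in the serum and inhibit the PCR.

We should therefore expect the two vehicle groups to have similar, sustained high viral loads at week 6, around their week 3 levels or somewhat higher if infection was still rising. Individual mice may differ severalfold, but there is no reason to predict a systematic gap between vehicles. Measuring human albumin in the same bleeds would help confirm that any fall in the drug arms occurred with the graft intact.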